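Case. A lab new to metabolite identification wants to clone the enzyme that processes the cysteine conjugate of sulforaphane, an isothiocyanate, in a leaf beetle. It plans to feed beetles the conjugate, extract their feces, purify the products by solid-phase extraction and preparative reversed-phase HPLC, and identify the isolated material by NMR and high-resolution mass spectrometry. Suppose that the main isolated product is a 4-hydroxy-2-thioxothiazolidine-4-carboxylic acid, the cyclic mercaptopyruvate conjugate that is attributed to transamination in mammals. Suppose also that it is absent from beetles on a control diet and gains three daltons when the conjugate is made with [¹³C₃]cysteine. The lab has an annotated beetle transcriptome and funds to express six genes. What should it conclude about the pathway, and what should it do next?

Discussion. The diet control and the three-dalton shift show that the product derives from the fed material and retains the cysteine carbons. The tempting inference is transamination followed by ring closure, which would send all six expression slots to aminotransferases. However, carbon labelling says nothing about how or when the nitrogen left.

The conjugate could dissociate, with the freed cysteine becoming mercaptopyruvate and recapturing sulforaphane. That remains possible, although dilution by the beetle's own cysteine should weaken the labelling, so a clean shift would count against it. An amino acid oxidase is harder to dismiss, since it would make an imine that hydrolyses to the same keto acid with all three carbons intact.

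That imine raises a further possibility. The dithiocarbamate nitrogen is placed to attack it just as it would attack the ketone, closing the same ring with an amino group at position 4. Such an aminal could plausibly exchange ammonia for water during extraction, chromatography or drying, especially in acid. The beetle would then excrete an amino compound, while the lab isolated a hydroxy compound that was diet-dependent, correctly labelled and correctly assigned by NMR. Because only purified material is examined, nothing in the design would reveal this. It matters for cloning because an aminotransferase passes the nitrogen to its cofactor, whereas retention would point towards an oxidase or dehydrogenase.

The supported conclusion is therefore that the cysteine alpha carbon is oxidised, with the enzyme class unresolved. Conversion during purification is an unproven risk, but credible enough to delay choosing genes.

The next step is to feed conjugate made with [¹³C₃,¹⁵N]cysteine and analyse fresh feces immediately by LC-MS after cold, neutral extraction, comparing an aliquot taken through the purification. The amino compound would lie 0.984 daltons below the hydroxy product when unlabelled and gain four daltons with the label. If it appears and gives way to the hydroxy form during workup, the slots should go to oxidases and dehydrogenases. If only the hydroxy form appears, aminotransferases become reasonable leading candidates, with oxidases still represented.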